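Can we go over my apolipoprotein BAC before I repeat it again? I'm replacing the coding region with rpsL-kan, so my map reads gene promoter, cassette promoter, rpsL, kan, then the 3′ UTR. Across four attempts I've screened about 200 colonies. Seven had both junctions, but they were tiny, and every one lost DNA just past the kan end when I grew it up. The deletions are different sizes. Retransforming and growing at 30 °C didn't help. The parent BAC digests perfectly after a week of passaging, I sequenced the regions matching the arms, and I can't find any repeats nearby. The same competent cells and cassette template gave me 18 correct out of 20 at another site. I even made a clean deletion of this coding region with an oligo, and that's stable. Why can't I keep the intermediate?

My best bet is the cassette's orientation. Yours points in the gene's direction, and although rpsL-kan has its own promoter and is later removed, the way it faces can decide whether the intermediate survives in E. coli. The cause is uncertain, but transcription may run past kan into the 3′ UTR and beyond, producing a toxic RNA or peptide. Correct recombinants would then be tiny, and any cell that deleted the offending sequence would take over.

That fits the deletions being different sizes but always on the kan side. Your stable parent and oligo deletion show that the sequence is tolerated without the cassette, and the 18 out of 20 clears the cells and template. Retransforming and cooling wouldn't remove the promoter, so I wouldn't repeat this design on its own.

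- Reverse the cassette first, though it isn't certain to work at your locus. Keep the same homology arms and swap the cassette-annealing portions of the primers, so that your map reads gene promoter, kan, rpsL, cassette promoter, 3′ UTR. Remember to re-pair the junction primers. Your final donor stays the same, with its coding sequence in the gene's direction.
- In parallel, if you can, keep the current orientation and add a strong terminator such as rrnB T1T2 after kan. This is also worth trying if the reversed cassette causes trouble upstream. Put it inside the region you will replace, and check that it isn't already in the BAC backbone.

Run the old design alongside as a comparison, looking for normal-sized colonies with intact digests after two or three passages. Rescue by reversal would show that orientation matters, while rescue by the terminator would support readthrough specifically. You can also sequence a few existing deletions, since any stretch missing from all of them may locate the troublesome sequence. Before counterselection, retransform your chosen clones into a fresh streptomycin-resistant host to remove unmodified BACs. Confirm that they are streptomycin sensitive, because an rpsL mutation can also give you a healthy-looking colony.

If neither version holds, move the downstream arm beyond that shared stretch and restore it with your final donor, or skip the intermediate altogether. Oligo recombineering already works here, so small edits can be found by PCR screening of pools. For a larger replacement, try inserting it directly with an FRT-flanked marker pointing away from the 3′ UTR, then excise the marker with Flp, provided one FRT scar is acceptable.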